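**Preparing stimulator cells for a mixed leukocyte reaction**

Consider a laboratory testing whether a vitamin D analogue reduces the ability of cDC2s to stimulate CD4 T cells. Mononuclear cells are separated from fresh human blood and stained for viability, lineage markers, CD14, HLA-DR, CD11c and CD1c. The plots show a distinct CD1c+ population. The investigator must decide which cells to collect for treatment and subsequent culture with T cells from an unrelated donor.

Most investigators would first sort live, lineage-negative, CD14− HLA-DR+ CD11c+ CD1c+ cells, and that choice is appropriate here. An additional exclusion is needed in mouse FLT3L marrow cultures, where about half of the cDC2 gate may consist of CD115+ CX3CR1+ precursors with high uptake and weak priming.

These cells, however, come directly from human blood. No counterpart of that culture population is established there, and copying the exclusion untested could discard genuine dendritic cells. Use the conventional gate, confirm purity, and compare equal numbers of viable treated and control cells.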